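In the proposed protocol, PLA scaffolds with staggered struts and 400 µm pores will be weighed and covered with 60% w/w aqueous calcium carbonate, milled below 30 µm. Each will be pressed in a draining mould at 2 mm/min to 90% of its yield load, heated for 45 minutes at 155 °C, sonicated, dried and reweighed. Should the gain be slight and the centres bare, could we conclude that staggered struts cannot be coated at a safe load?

That inference treats peak load as a full description of the pressing, although the vessel loses fluid throughout. Under those conditions, two strokes can finish at an identical load and leave the solids in different places. A brief one moves them while they are still suspended, whereas a lengthy one may wring them into a stationary plug.

The draft's stroke is of the lengthy kind, taking two and a half minutes to cover 5 mm. This slurry coats PLA poorly at that rate, probably because it dewaters on the way in. Bare centres would therefore be unsurprising with or without staggering, and a usable design might be discarded.

To judge the architecture, press fast enough that speed no longer limits uptake:

1. Program 150 mm/min in displacement control, continuing to the target force without a slow final approach.
2. Try this on a spare, since the target is close to yield. Deal with overshoot by triggering the stop sooner.
3. Process scaffolds with aligned struts alongside, at the same force and heating. Their coating should be roughly 6–8% of final mass.
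4. Weigh and section both types. If only the staggered ones remain bare, compare 100, 200 and 400 mm/min at fixed force, and blame the geometry only if uptake has levelled off and is still low.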